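Liquid can undo an attachment that looked sound on the bench. Later readings then reflect how much material stayed in place as well as how it performs.

Enzymes tethered to zeolite by a peptide illustrate this. They withstand routine washing, yet after weak crosslinking they can still escape into a releasing solution. Anyone assaying only the particles might decide that the enzyme had been inactivated, when it has merely moved.

Drug-delivering hydrogel microneedles show how the same problem affects replicates. Under a liquid reservoir, a loosely weighted patch may stay in the skin or lift out. Some replicates deliver the drug and others deliver nothing, although the drug is identical.

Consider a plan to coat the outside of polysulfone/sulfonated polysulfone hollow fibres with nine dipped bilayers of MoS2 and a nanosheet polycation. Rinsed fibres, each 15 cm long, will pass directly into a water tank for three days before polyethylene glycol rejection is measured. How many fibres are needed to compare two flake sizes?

Any estimate assumes that the deposited layer survives the tank. The coating is as vulnerable in principle as the tethered enzyme, and uneven loss would scatter results as lifted patches do. Rejection would be understated, and extra replicates might only establish which flakes stick better.

On flat supports of this composition, never-dried coatings can peel in water, so suspect it on fibres. The remedy there is partial drying, which probably improves contact and costs about a fifth of the permeability with a nanosheet polycation. Start with 10 minutes at 60 °C before immersion. Fibres may dry faster, so check permeability and avoid dehydrating them. Soak dried and undried fibres, inspect for shed film, and calculate the replicate number from the scatter under the mildest treatment that stops shedding.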